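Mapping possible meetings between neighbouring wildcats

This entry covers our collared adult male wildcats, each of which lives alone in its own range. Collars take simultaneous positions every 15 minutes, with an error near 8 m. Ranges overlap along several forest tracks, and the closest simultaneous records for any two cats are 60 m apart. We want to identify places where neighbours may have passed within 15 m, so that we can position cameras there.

Use ordinary track interpolation. Fitting animals separately can depress contact rates when companions have many observed contacts that smoothing can erase. These cats travel alone and have no observed contacts to lose, so no audit of losses is needed.

1. Fit a continuous-time movement model to each cat, allowing for collar error, because the fixes alone miss short encounters.
2. Predict every cat's position at the same one-minute times, so that distances refer to the same moment.
3. Flag separations of 15 m or less and save their coordinates, since these are the candidate camera sites.
4. Count each pair at most once per 15-minute period, so that a finer grid does not inflate a site's rank.
5. Try 10 and 20 m and a second model, because sites that persist depend less on our settings.
6. Thin some detailed or simulated tracks to the collar schedule, because reliability between fixes varies with the species.
7. Put cameras at the recurring sites, since a predicted meeting still needs confirmation.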